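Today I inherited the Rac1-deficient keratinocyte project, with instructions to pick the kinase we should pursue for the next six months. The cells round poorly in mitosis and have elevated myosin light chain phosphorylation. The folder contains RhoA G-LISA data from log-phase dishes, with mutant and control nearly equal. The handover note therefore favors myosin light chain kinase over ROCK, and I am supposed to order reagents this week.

A lysate weights each cell cycle phase by its share of the material, and G2 is usually a small share. If RhoA activity doubled in a fifth of these cells, I would expect a ratio of only 1 + 0.2 × (2 − 1) = 1.2. The folder therefore gives me no grounds to drop RhoA and ROCK. Rac1 loss can produce just such a premitotic rise, though I cannot assume that this carries over from kidney cells to keratinocytes.

Before choosing, I will repeat the assay on asynchronous, double-thymidine and G2 cultures of each genotype, in three independent runs. For G2, I will try 9 µM RO-3306 for 18 hours and check DNA content and viability. I must lyse immediately, or a mutant that enters mitosis early would be compared with controls still in G2. The same fractions will go on blots for total RhoA and for phosphorylated and total myosin light chain.

If RhoA is high in G2 and Y-27632 restores rounding in unsynchronized cells, I will recommend ROCK. If every fraction matches and the inhibitor fails, the other kinase becomes a better bet.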